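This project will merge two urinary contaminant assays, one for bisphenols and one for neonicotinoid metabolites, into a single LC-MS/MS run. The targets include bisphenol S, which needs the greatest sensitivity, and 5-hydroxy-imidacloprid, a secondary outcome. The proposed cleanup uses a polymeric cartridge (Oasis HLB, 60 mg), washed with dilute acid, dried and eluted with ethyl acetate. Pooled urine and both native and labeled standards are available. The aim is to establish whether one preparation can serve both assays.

Sorbent selection will precede validation because these two targets favor different cartridges. Under the proposed conditions, bisphenol S recovers far better on 30 mg Bond Elut Plexa than on HLB, which may bind it too strongly. Plexa, however, loses most 5-hydroxy-imidacloprid, which HLB recovers completely. A panel average would conceal both losses.

Each sorbent will receive a reagent blank, unspiked urine, three urine aliquots fortified with all targets before loading, and three fortified between elution and evaporation. Labeled analogs will replace any targets already in the pool. Plexa will be washed with 1 mL of 1% formic acid in 5% methanol, dried and eluted with 1 mL of ethyl acetate. HLB will receive twice those volumes.

For every target, percent recovery will equal 100 × pre-extraction spike area / post-extraction spike area. Ion suppression will be assessed against solvent standards before fortification levels are fixed.

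Since bisphenol S has priority, the merged assay will use the sorbent that recovers it best. If 5-hydroxy-imidacloprid then misses its required quantification limit, it will keep a separate HLB extraction.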